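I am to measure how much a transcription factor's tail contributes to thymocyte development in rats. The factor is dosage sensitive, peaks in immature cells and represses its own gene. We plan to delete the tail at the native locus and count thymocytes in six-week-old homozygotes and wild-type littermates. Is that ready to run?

I would be altering something that helps set its own supply. Surplus tends to blur functional differences, much as too much of a spontaneously active receptor raises an assay's baseline until a drug's effect vanishes. If the tail helps with self-repression, extra weakened protein could make even an obvious defect an underestimate.

In rats this is only a suspicion, but such deletions can raise a mouse B cell factor two- to threefold. So I'll obtain a null allele now and breed deletion-over-null animals alongside homozygotes. I'll measure protein in stage-matched thymocytes with an antibody against a retained region, phenotype both genotypes, and base the main comparison on whichever is nearer wild-type abundance.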